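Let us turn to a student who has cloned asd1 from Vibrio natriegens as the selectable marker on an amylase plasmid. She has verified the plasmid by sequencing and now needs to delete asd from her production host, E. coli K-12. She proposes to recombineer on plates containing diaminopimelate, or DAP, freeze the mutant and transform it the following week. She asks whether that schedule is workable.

Her schedule requires the mutant to live for a while on DAP from the medium. That becomes a problem when the cell being edited is V. natriegens, where supplied DAP appears not to replace synthesis, possibly because it is poorly imported. In that organism, you would install a complementing gene before removing the final chromosomal copy.

But Vibrio has contributed only the marker here. The cell that must take up DAP is E. coli K-12, whose asd mutants are routinely grown this way. The source of a gene she adds later has no bearing on that ability.

So she should proceed as proposed. She deletes the single asd gene, keeping DAP in both the recovery broth and the plates. She confirms the deletion by PCR from outside the homology arms and checks that the clone grows on LB with DAP but fails without it. She then freezes the strain, prepares competent cells with DAP present, introduces her plasmid and selects on plain LB. No helper plasmid is needed.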